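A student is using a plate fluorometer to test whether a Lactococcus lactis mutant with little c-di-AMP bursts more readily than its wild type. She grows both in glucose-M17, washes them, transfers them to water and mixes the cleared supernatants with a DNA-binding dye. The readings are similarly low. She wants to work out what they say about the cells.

Blank-corrected fluorescence is roughly proportional to cell number times the fraction that bursts. Bursting probably depends on existing turgor plus the rise caused by water. Growth conditions would set that first term, so identical washes cannot be assumed to erase their influence. Glucose-M17, heart infusion or added NaCl can thus leave both readings low despite a defect.

Therefore, keep glucose-M17 for starters, and grow both strains to OD600 0.5 in unsalted glucose-yeast extract broth before shocking them. The turgor explanation is unproven, but a parallel salted mutant culture checks the protection.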